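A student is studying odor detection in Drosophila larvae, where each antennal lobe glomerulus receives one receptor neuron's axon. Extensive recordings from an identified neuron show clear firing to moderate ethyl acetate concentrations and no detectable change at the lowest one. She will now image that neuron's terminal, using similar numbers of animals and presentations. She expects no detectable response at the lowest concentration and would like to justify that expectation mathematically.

Only one axon supplies this glomerulus. In general, N independent axons, each adding rate Δr with noise σ, sum to a signal NΔr with noise σ√N. Detectability is therefore d′ = Δr√N/σ. With dozens of axons, that gain can overcome optical noise and expose responses that electrodes miss. Here the expression reduces to Δr/σ, the electrode's own value, before imaging adds noise. She should keep her expectation and image as planned. Any later claim that a treatment alters sensitivity still needs spike dose-response curves, since terminal calcium can diverge from firing.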